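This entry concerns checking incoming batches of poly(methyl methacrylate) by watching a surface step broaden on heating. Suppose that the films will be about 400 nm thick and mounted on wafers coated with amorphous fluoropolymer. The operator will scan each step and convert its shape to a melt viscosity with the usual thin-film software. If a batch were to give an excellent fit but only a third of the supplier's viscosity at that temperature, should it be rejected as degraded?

**Possible cause.** The melt may be sliding over the coating. Polystyrene does this on smooth amorphous fluoropolymer even during slow levelling, and theory predicts that a no-slip fit then underestimates viscosity severalfold for long chains in submicrometre films. For your polymer, that is a reason to check. A good fit does not clear the coating, because a single profile cannot reliably distinguish sliding from a runnier melt.

**Procedure.**

1. Make identical stepped films from the batch on the coating and on uncoated silicon. Prepare a second pair with a different base thickness, and measure all the thicknesses.
2. Anneal the samples side by side so that they share one thermal history. Record height profiles h(x,t) at several times.
3. Fit the silicon profiles to ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³], with the slip length b set to zero. This gives v, the surface tension divided by viscosity.
4. Lock v and the thicknesses, and fit the coated samples with b as the only free parameter. This is the essential step, since freeing v would bring back the ambiguity.
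5. Confirm that late profiles fall on one curve against x/t^(1/4), and that both base thicknesses return the same b, before reporting it.

**Interpretation.** For shallow steps, slip speeds levelling by approximately 1 + 3b/h₀, where h₀ is the base thickness plus half the step height. At h₀ = 400 nm, a b of about 270 nm would account for the whole threefold discrepancy. The equation assumes b is much smaller than h, although for polystyrene an intermediate-slip model raises b by only about 30% at worst.

Do not substitute polystyrene's long-chain plateau of roughly 350 nm for your own fit. Avoid dewetting values too, since they can be far larger than levelling values.

**Action.** Hold off on rejecting the batch, and accept or reject it on the viscosity obtained from silicon.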